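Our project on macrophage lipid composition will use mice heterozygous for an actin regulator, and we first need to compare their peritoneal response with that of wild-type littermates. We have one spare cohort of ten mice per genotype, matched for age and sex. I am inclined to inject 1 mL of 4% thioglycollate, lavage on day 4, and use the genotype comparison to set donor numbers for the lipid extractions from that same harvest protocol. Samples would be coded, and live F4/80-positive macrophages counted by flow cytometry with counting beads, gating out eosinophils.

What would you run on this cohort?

The useful thing about this comparison is that it measures exactly what you will later be short of, namely macrophages recovered per mouse under this harvest protocol. That makes several of the usual objections less serious than they look.

A millilitre of 4% thioglycollate is a strong stimulus, and by day 4 slower-moving heterozygous cells could have caught up. A much weaker dose or an earlier lavage might expose a migration defect that your design misses. However, neither would tell you how many donors you need, and an early harvest would be rich in neutrophils. Dividing ten mice among doses or days would leave you with several poor estimates and too few animals at the condition you will use.

An actin regulator could also alter adhesion, so that fewer cells wash out even though just as many arrived. That would matter for a claim about recruitment, but cells left on the peritoneal wall are equally unavailable for extraction, so the recovered count is still the right one. Eosinophils are the likeliest source of an inflated F4/80 count, and you already exclude them, while the beads keep a change in other populations from masquerading as a change in macrophage number. Ingested broth may well influence the lipids, but that bears on interpreting the later profiles and leaves this count intact.

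Yields do vary between mice, so ten per genotype could miss a modest difference. I would still expect that number to give a workable estimate of the mean and spread, which is what donor planning requires. Similar counts would mean similar day 4 yields, without establishing that migration is normal.

I would run all twenty mice as you propose, with 1 mL of 4% thioglycollate, lavage on day 4 and coded bead counts, then set donor numbers from each genotype's yield and variability.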